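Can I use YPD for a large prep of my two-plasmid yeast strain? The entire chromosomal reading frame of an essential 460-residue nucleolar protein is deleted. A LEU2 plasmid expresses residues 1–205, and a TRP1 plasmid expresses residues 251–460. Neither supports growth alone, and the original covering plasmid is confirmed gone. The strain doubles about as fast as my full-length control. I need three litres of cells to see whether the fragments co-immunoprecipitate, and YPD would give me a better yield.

**Best answer:** Yes, grow the prep in YPD. Your cells need both fragments to live, so any cell that loses either plasmid stops contributing to the culture.

That reasoning fails when the two fragments share a stretch of coding sequence. Recombination through the shared stretch can rebuild the intact gene, making the second plasmid dispensable. If the split strain is slow, the revertants then outgrow it, and full-length protein can appear after one night in rich medium. Such strains need selection for both markers at every stage.

Your fragments, however, end at residue 205 and begin at 251. They share no coding segment, and with the chromosomal copy and covering plasmid gone, the DNA for residues 206–250 is nowhere in the cell. Even if the vector backbones recombine, they cannot restore that missing sequence. Your strain also grows normally, so a variant would have little to gain.

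The ordinary procedure will do:

1. Streak the strain and its full-length control from frozen stocks onto your usual plates lacking leucine and tryptophan.
2. Pick fresh colonies into YPD starters and grow them at 30°C.
3. Measure the doubling time in YPD. The time needed for each expansion is the doubling time × log2(target OD/starting OD).
4. Inoculate the three litres accordingly. If the doubling time were two hours, going from OD600 0.05 to 0.8 would take eight hours.
5. Grow the control in the same medium, and harvest both in logarithmic phase at similar densities.
6. Carry out the immunoprecipitation with your normal input and negative control samples, and blot for both fragments.

If the fragments come down together specifically, you can read that in the usual way, as evidence that they belong to the same complex.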